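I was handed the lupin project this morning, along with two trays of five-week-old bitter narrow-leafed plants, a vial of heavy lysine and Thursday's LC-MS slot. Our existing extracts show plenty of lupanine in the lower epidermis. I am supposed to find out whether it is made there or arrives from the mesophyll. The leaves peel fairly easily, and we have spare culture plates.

Incubating each layer separately is tempting, but lupin peels lose almost all their alkaloids within hours, and I could mistake a producer for an inactive tissue. I'll stand whole leaves with their petioles in 5 mM labeled lysine and peel only at harvest, freezing both parts immediately. Since lupanine moves, I need three leaves each at 0, 6, 10, 18 and 24 hours. I'll see which part leads in labeled amount and percent labeling, and whether it simply received more lysine. Fast import could still fool me, so I'll also check biosynthetic gene expression in fresh tissues.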